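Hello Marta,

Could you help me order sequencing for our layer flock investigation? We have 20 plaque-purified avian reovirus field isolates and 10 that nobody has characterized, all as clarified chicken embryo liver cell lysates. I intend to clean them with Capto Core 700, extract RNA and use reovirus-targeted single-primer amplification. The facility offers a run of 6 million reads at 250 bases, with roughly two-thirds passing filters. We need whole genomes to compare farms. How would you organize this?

That run should be enough if you add one step, which is removing chicken rRNA before reverse transcription. Resin and amplification alone leave so much host material that field isolates are commonly 95–99% nonviral. A good result from a culture-adapted control would not rule this out. With depletion, viral reads usually become the majority.

1. Use the resin twice, then extract the unbound fraction.
2. Bind DNA probes to chicken 18S, 28S and mitochondrial RNAs. Treat with RNase H, clear the probes with DNase I, and bead-purify.
3. Proceed to cDNA, amplification and libraries.
4. Map a small pilot to both genomes, because yields vary and the evidence behind them is modest.
5. Allocate 200 × 23,500 / (250 × 2/3 × viral fraction) reads per isolate. Assume 50% for the purified ones and 10% for the others, or about 56,000 and 280,000 reads. That totals roughly 4 million. Without depletion, at 2%, you would need about 42 million.
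6. Filter out host reads, assemble de novo, and verify ten well-covered segments totaling about 23.5 kb.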